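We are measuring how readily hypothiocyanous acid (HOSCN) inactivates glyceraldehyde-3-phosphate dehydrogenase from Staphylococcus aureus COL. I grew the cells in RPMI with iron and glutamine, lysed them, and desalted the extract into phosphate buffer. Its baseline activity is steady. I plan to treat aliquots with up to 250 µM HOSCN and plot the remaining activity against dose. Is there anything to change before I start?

A hasty verdict would reject your extract because the cells grew in RPMI, costing you a good preparation. That concern belongs to experiments that dose growing cultures, where COL stalls in LB at HOSCN concentrations that do little in supplemented RPMI. Your exposure takes place in desalted extract. The medium is gone and you need no growth delay, so proceed as planned.

Use newly generated HOSCN with the lactoperoxidase filtered out. Determine its molarity from the loss of 2-nitro-5-thiobenzoate color, using ΔA412 × dilution factor / (2 × 14,150) in a 1 cm cell. Give every aliquot the same protein concentration, final volume, temperature, and exposure time, and include a buffer-only control. Leave out reducing agents such as dithiothreitol, which would consume the oxidant and could reverse the oxidation.

Measure initial rates, divide each by the control rate, and plot those fractions against dose. Add lower doses if the first already abolishes activity. Repeat with independent extracts, and state the protein concentration and exposure time with your curve.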